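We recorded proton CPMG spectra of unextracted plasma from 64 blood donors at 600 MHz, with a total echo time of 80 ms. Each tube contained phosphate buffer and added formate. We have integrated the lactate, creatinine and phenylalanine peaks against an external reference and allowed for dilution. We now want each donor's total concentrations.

A molecule exchanging rapidly on and off albumin acquires some of the protein's fast relaxation. Its CPMG area therefore reads low, and the same relaxation widens its surviving peak. Extra width thus measures missing signal.

Observed width combines protein-free width, shimming differences and binding. Formate does not bind, so its sample width minus its width in a matched protein-free standard gives the shim term. For each donor and metabolite, using half-height widths in Hz, calculate:

B = sample width − standard width − shim term.

Empirically, at these settings, total ≈ visible concentration × (1 + 0.567 × B).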